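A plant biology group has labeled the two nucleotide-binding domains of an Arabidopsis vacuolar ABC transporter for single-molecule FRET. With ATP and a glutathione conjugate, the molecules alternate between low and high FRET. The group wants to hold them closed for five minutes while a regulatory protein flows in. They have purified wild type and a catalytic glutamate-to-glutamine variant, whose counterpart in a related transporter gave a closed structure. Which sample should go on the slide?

The choice follows from how a closed period ends. Wild type hydrolyzes ATP and then reopens, so its mean closed time is roughly 1/k_hydrolysis + 1/k_reopening. The variant barely hydrolyzes, but it can escape by reversing closure, giving a lifetime of 1/k_reverse. If hydrolysis is quick and the two opening rates are alike, these lifetimes are nearly equal. Thus the substitution holds TmrAB shut for tens of minutes, yet leaves bovine MRP1 reopening after about half a minute, like its wild type.

A structure reflects a different quantity, the occupancy τ_closed/(τ_closed + τ_open). This is high whenever reclosure is fast. The chance of staying closed throughout a time t is exp(−t/τ_closed), so retaining half the molecules for 300 seconds requires τ_closed above 300/ln 2, or about 430 seconds. A half-minute lifetime retains practically none.

Vanadate offers a second trap by retaining ADP after hydrolysis, but it leaves some transporters mostly open. Both candidates therefore need testing.

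1. Prepare the variant, wild type with 1 mM orthovanadate, and untreated wild type, each with 5 mM Mg-ATP and saturating conjugate.
2. Preincubate until the high-FRET fraction in fresh fields levels off. Ten to twenty minutes is only a starting guess. Keep the ligands present afterward.
3. Lengthen frames and reduce illumination until the dyes outlast five minutes, remembering that slow frames can hide brief openings.
4. Report molecules that never close, and omit them from the kinetics.
5. Measure each sample's closed occupancy and mean closed dwell. Obtain k_bleach from irreversible signal losses alone, then correct dwells ending by either route with 1/τ_closed = 1/τ_observed − k_bleach.

Choose a sample that is well populated with closed molecules, clearly outlasts untreated wild type, and exceeds 430 seconds. If neither does, shorten the experiment or analyze only the intervals when each molecule is visibly closed.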